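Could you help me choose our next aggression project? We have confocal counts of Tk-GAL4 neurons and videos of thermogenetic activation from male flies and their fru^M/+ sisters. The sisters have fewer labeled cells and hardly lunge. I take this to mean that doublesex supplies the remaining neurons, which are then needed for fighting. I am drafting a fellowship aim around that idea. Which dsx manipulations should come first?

Tk-GAL4 cell counts in fru^M females depend on the allele on the other chromosome. Specification is incomplete over wild-type fru but reaches the male number over the fru^4-40 deficiency, although each genotype has one FruM-producing copy. Your missing cells therefore do not yet implicate dsx.

Make the first experiment a recount in fru^M/fru^4-40 females. Keep the same reporter, and include fru^M/+ females as their own group, females without fru^M, and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Check that your stocks do not carry fru^FLP, which is hypomorphic. Stain for FruM, record faint cells, and compare counts per hemibrain by ANOVA with Tukey's test.

If the number recovers over the deficiency, the allele combination explains the gap, and the aim needs rewriting. If a gap remains, dsx manipulations become a reasonable next step.

Then repeat the activation in females with the full set of neurons. Expect even these to lunge far less than males. Why male-like anatomy fails to give male-like fighting is a separate question, and it could make a sounder aim.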